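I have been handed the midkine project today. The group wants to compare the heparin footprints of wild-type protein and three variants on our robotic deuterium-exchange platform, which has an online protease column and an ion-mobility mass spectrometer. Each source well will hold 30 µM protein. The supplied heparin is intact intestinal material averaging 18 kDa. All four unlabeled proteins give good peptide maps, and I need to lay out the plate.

Most people would flood every well with heparin. But these chains each bind multiple proteins, and even 1:1 could leave me with uniform protection and missing peptides, whatever the instrument.

I will start at five proteins per chain: 30 × 18 / (1000 × 5) = 0.108 mg/mL heparin. Neighboring wells get 2:1 or no heparin, and all get a 20-second label to catch early protection. I want the smallest dose giving repeatable local protection with coverage preserved. Blanket protection means less heparin, while no effect means slightly more. Others report mixed outcomes, so I will check each variant.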